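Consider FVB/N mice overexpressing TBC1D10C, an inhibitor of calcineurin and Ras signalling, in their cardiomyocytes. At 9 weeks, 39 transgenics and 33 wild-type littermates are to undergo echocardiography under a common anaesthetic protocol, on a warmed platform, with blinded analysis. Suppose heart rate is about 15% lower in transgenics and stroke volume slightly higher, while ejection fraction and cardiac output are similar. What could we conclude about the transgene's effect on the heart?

I'll follow the beat from its source. It starts in the sinus node, is modulated by autonomic input, temperature and anaesthetic, and passes through the conduction system to the ventricle. Cooling or uneven anaesthesia could slow it, but warming and a shared protocol make a systematic 15% difference across 72 mice unlikely to be a handling artefact. A genotype-specific anaesthetic response remains possible, though a transgene confined to cardiomyocytes is unlikely to change drug uptake or clearance.

Next I follow the blood. A cycle about 18% longer allows more filling, so slightly more is ejected while a similar fraction stays behind. The echo converts chamber dimensions into stroke volume and multiplies by rate. A roughly 10% larger stroke volume would leave output only about 6% lower, which could easily read as similar. Some ejected blood could leak backwards and still be counted, but nothing here suggests valve disease.

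I would conclude that the transgenics have a lower heart rate with preserved systolic function and output under these conditions. The larger stroke volume fits longer filling and does not itself show greater contractility. Telemetry would establish whether the slowing persists in conscious mice, and these data alone do not attribute it to calcineurin or Ras.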